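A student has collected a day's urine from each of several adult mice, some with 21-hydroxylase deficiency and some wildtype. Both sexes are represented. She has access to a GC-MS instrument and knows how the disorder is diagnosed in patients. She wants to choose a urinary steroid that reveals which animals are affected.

1. Most people would first try pregnanediol, by analogy with humans. What does that overlook?

Mice hydroxylate excess progesterone extensively, so human analogy predicts too few hydroxyls and can miss the informative peak.

2. What should she measure?

She should target tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16, which rises in both sexes. Evidence is narrow, so she should confirm it by comparing full scans between genotypes within each sex.

3. Could tetrahydrocorticosterone substitute?

It helps only in females, where deficiency lowers it. Even wildtype males have none detectable.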